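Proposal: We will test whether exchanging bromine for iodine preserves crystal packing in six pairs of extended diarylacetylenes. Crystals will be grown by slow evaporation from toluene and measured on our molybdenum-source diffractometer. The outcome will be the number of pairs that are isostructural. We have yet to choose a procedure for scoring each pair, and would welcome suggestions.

Review: This outcome turns a similarity search into a yes or no about the complete structure. Such searches are built to find common ground, and finding some doesn't show that there is nothing else. Unless coverage is checked, partial resemblance gets counted as identity.

Both usual tools are open to this. XPac may pair up only alternate molecules and still return a three-dimensional construct. With molecules as long as yours, Mercury's standard 15-molecule cluster may never leave a double layer, so a different stacking sequence escapes it. Each would inflate your count and make halogen exchange seem more harmless than it is.

I suggest specifying two requirements. First, XPac, run on corresponding core atoms, must give a 3-D construct that is seen on inspection to contain all molecules. Second, Mercury must overlay a cluster of 20 to 30 in full, with molecular differences allowed and starting tolerances of 20% on distances and 20° on angles. Use 30 for the longest compounds, and more if needed to get beyond a double layer. Tabulate the number matched beside each deviation, and count only pairs that meet both requirements.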